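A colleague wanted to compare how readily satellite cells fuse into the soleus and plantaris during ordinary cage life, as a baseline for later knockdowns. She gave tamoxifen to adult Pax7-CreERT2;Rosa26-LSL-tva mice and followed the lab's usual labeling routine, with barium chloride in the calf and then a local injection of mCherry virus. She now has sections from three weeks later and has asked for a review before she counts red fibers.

A quick count would report repair as everyday turnover. Barium chloride makes satellite cells divide and fuse, and injury starts activation signaling within minutes, so these sections cannot supply a resting baseline.

The routine includes injury because RCAS, the vector that enters through TVA, favors dividing cells. However, repeated intravenous doses of concentrated RCAS can label enough satellite cells to score in undamaged muscle. Changing the delivery matters most, and I recommend repeating the work this way.

1. Concentrate RCASBP(A) carrying CMV-mCherry and a U6-driven scrambled shRNA. Make separate targeting stocks for the knockdowns.
2. Treat new mice with tamoxifen. Three days after finishing, begin three consecutive daily tail-vein injections, leaving the legs alone.
3. Check a few animals at 72 hours. Unlabeled fibers at this stage support reading later red fibers as fusion.
4. Collect the others three weeks after the final dose. Fix at once, and image mCherry and laminin with Pax7 or MyoD.
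5. For each mouse and muscle, find the Pax7+ and MyoD+ shares of red single cells. Controls should be above 95% and below 5%, respectively. High MyoD suggests accidental damage or activation.
6. Divide red fibers by red single cells over whole cross-sections, which helps correct for uneven infection. A few red fibers are normal. A knockdown that raises both this index and MyoD points to lost quiescence, even if total Pax7 counts hold steady.

Support for this route is thin and labs report mixed results, so pilot it in both muscles. Measure the labeled share of all Pax7+ cells to set the dose and section number. Inject mice lacking TVA to measure background, and give EdU during dosing to see whether dividing cells are preferentially labeled. The conclusions will cover only labeled cells, and removing a gene from the whole pool would require a conditional knockout.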